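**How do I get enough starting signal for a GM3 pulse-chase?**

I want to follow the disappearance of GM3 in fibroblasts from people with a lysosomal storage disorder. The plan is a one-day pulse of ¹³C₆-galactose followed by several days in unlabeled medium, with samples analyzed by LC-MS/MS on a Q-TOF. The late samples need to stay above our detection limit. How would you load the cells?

Most people would first drop glucose from the pulse so that the tracer has less competition. That is likely to leave you with less to chase. Fibroblast labeling is reportedly much poorer in glucose-free and even low-glucose DMEM, possibly because making GM3 draws on glucose for energy, ceramide and sialic acid.

Pulse well-fed cells with 2.5 mM labeled galactose in normal growth medium containing 25 mM glucose. Then wash, collect your time-zero sample and chase at the same glucose concentration.

Follow singly charged GM3 at both +6.02 and +12.04. The tracer also becomes UDP-glucose, so the doubly labeled form should account for more than two thirds of your starting label. Plot the sum against chase time, normalized to an internal standard and to time zero. An M+6 method would discard your strongest labeled peak.

The glucose recommendation rests on slim, qualitative evidence. You can test it with 24-hour pulses at 0, 5 and 25 mM glucose and unchanged tracer. Examine labeled GM3 per milligram of protein alongside percent labeling, because a high percentage can conceal a small amount.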